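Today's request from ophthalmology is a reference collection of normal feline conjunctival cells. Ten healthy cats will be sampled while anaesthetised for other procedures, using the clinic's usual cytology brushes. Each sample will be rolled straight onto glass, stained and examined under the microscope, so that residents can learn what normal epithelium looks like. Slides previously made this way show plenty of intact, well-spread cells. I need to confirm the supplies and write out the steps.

Brushes and healthy cats' eyes make me pause over the device. When the sample is headed for extraction and PCR, a small flocked swab can recover several times more host DNA than a cervical brush, since scraping power is only part of what gets template into the reaction.

These cells are going straight onto glass, though. Nothing is being extracted or amplified, and DNA yield does not tell me how readable a smear will be. The residents need intact, well-spread cells, which the clinic's brushes already supply. I will order the usual ones.

For each cat, I will confirm that the eye looks normal, evert the lower lid and rotate the brush gently against the conjunctiva, keeping clear of the cornea. I will roll it lightly along a labelled slide at once, without dragging, then air-dry the smear and apply our routine Romanowsky stain. Each eye gets a fresh brush. I will look at the first slides for cell numbers and preservation during the session, then coverslip the good preparations for the teaching set.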